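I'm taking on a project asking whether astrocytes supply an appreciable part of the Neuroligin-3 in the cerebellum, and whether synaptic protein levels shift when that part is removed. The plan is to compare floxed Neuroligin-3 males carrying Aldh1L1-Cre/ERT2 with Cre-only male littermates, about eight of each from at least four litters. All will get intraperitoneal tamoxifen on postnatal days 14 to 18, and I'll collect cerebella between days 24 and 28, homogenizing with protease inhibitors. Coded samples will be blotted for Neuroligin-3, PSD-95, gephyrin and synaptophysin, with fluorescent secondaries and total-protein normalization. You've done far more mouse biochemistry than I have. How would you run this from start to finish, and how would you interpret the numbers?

An Aldh1L1-expressing astrocyte or Bergmann glial cell holds CreERT2 inactive until tamoxifen arrives on day 14, then recombines its single X-linked Neuroligin-3 allele over the next few days. Neuronal recombination would confuse the attribution, but Purkinje cells are long since born, and the remaining granule precursors are committed cells with little reason to express this driver. Scattered neuronal recombination could not explain a loss of, say, a quarter of the protein. Reporter sections can confirm specificity and efficiency.

After deletion, the astrocyte still carries its existing protein. It has six to ten days after the last dose to clear it, which should remove most of a protein with a half-life of roughly a few days. Any remainder makes the measured loss somewhat conservative. Meanwhile, the cerebellum is still maturing, so littermates should be collected together.

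The plan can run as proposed. Cross heterozygous floxed mothers with Cre-bearing fathers, and give both male genotypes the same weight-adjusted tamoxifen course. Dissect consistently and freeze promptly, then homogenize cold with inhibitors and solubilize in SDS so that PSD-95 and gephyrin are not discarded in a pellet. Load equal protein within the linear range, balance genotypes across gels, use a knockout-validated Neuroligin-3 antibody, and compare normalized values per mouse, accounting for litter. The fractional fall in Neuroligin-3 approximates the astrocytic share, so a 30% fall means about that much or slightly more. With roughly 10–15% variation between animals, eight per group should resolve changes near 15–20%. Unchanged Neuroligin-3, with recombination confirmed, argues against a large contribution. Reduced Neuroligin-3 with steady PSD-95, gephyrin and synaptophysin means that bulk levels of these proteins do not appreciably depend on that pool over this interval, while a shift would justify examining the corresponding synapses by imaging and physiology.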